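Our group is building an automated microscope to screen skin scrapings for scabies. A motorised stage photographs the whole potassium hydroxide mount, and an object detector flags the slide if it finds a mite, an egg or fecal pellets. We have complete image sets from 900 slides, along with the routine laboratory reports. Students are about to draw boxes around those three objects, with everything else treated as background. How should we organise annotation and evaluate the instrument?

Change the label set before anyone starts. Blades slice through mites and hatching breaks eggshells, so many positive slides hold no whole specimen. Your scheme would teach the detector that these remains are background. If the routine reports ignored them too, the instrument could agree closely with the laboratory while both missed the same patients.

1. Define five classes. A mite shows mouthparts and most of its body in one field. An egg has a complete shell. A mite fragment is a piece with mouthparts, a leg alone, or a body piece, which may carry just one long bristle or a few spines. An eggshell fragment is a split shell with joined halves, a boat-shaped half, a narrow sliver or an irregular scrap. Pellets qualify only in piles.
2. Train the students on reference images, and make sure your photographs show the detail visible at 100×.
3. Annotate all 900 slides afresh, including those reported negative, since that is where overlooked positives will be.
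4. Obtain a second reading of slivers and scraps, which are easily confused with artefacts. When pellets are the only finding, require agreement between two experienced microscopists.
5. Call a slide reference-positive if it has any accepted object. Divide by slides examined, then repeat using just mites, eggs and pellets. The difference is the contribution of fragments.
6. Train on all five classes and test on patients held out from training. Report sensitivity and specificity against the new annotations, giving sensitivity separately for slides with fragments alone.
7. Rerun the figures without positives that depend entirely on slivers or scraps.

Allow for up to about a third of positives to depend on fragments when budgeting annotation time. That figure is weakly established, so let step 5 replace it and never use it to adjust results. Finally, have the instrument's negative report state that scabies is not excluded, because the scraping itself may have missed the infestation.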